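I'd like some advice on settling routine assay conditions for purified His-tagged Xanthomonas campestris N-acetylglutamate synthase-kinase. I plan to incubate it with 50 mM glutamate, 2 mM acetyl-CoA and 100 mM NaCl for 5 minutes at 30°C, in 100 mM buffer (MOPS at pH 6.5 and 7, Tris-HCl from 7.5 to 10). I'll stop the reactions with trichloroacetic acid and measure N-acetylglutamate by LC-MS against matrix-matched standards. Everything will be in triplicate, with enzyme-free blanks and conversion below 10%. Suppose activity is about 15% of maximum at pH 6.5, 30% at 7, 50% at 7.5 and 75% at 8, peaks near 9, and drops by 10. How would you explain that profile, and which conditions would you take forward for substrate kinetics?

If this profile misled you despite clean blanks and standards, I'd first suspect the actual reaction pH. Tris buffers weakly above 9 and shifts with temperature, while 50 mM glutamate buffers appreciably there, so a neutral glutamate stock could pull your top points well down. That would mainly relabel the alkaline end, leaving the rise intact. Adjust the complete mixtures at 30°C, adding acetyl-CoA last.

Blanks would also miss an effect of MOPS on the enzyme. However, activity doubles within Tris alone, and the trend crosses the buffer change smoothly, so MOPS cannot plausibly explain it. Alkaline loss of acetyl-CoA is also unlikely to matter, since much of the 2 mM would have to disappear within five minutes.

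I'd read this as a real alkaline optimum. The rise fits the need to deprotonate glutamate's amino group, possibly assisted by an enzyme base, before it attacks the thioester. The fall probably reflects deprotonation of binding or catalytic groups, or enzyme instability, although the profile cannot assign residues. Take forward 100 mM Tris-HCl at a measured pH of 9, with 100 mM NaCl, for five minutes at 30°C. Vary each substrate with the other initially at its present concentration, keeping conversion below 10% at the lowest concentrations too.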